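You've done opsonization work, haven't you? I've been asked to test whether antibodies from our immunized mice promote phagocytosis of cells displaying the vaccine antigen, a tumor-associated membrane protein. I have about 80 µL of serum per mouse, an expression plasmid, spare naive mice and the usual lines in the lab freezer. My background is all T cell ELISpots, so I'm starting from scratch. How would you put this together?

I'd use a flow assay with antigen-transfected targets and bone marrow macrophages from your naive mice, grown for seven days in 20 ng/mL M-CSF.

Transfect 293T cells, confirm surface expression at 48 hours, and label with CFSE. Heat-inactivate serum (56°C, 30 minutes) and test 1:50, 1:200 and 1:800 in duplicate 100 µL wells, using under 10 µL per mouse. Opsonize 100,000 targets for 20 minutes, add 50,000 macrophages, and incubate for two hours at 37°C. Detach, stain for F4/80 and score CFSE-positive macrophage singlets.

Include naive serum, mock-transfected targets, a cytochalasin D control for attachment and, ideally, an antigen-specific mouse IgG2a. Pilot with pooled serum first.

RAW 264.7 cells are convenient for optimization, and a stable mouse target line is better if expression varies or background is high.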